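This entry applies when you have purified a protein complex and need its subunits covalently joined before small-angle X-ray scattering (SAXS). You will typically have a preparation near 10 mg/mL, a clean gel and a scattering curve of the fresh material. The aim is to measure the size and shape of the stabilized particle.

Scattering curves arise from everything in solution, including any clumps that fixation creates.

1. Avoid the 1% formaldehyde used on cells, because it can aggregate purified proteins and disrupt assemblies within 10 minutes.
2. Use fresh 1 mM bis(sulfosuccinimidyl)suberate (BS³) in amine-free buffer for 30 minutes, since 1-10 mM leaves scattering essentially unchanged for up to an hour.
3. If formaldehyde is essential, use 0.1% for 10-20 minutes, because longer exposure alters structure.
4. Quench with Tris and compare against untreated protein. Reject added low-angle intensity, which signals aggregation.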